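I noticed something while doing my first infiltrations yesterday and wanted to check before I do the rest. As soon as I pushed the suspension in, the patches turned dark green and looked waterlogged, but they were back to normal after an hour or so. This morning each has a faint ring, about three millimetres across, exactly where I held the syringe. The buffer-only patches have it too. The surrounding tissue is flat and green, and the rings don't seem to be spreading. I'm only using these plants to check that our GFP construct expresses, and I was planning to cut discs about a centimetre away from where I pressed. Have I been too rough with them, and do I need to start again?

No, you don't need to start again, and you can carry on with the rest. The dark, waterlogged look is just liquid filling the air spaces in the leaf, and it fades as that water is absorbed or evaporates. The faint ring is a small bruise from the syringe tip, which is why the buffer patches have it too. Even practiced hands leave these marks.

Cutting discs a centimetre away is fine, provided that spot was inside the area that went dark, because expression is essentially confined to where the suspension reached. If you can't remember the boundaries on yesterday's leaves, check the fluorescence before cutting, or take the discs a little closer while still avoiding the ring.

A few things will make the next ones easier:

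- Outline each wet patch with a soft marker straight away, before it disappears.
- Hold the needleless 1 mL syringe flat against the underside of the leaf, support the other side with a gloved fingertip, and press just enough to seal. Push slowly, without twisting.
- If a leaf resists, make a tiny nick with a needle and infiltrate over that instead of pressing harder. Young, fully expanded leaves that have been in the light for a few hours usually take liquid easily.

Look for GFP two to three days after infiltration, as little or no signal this morning would be normal. Mount the discs in water with the underside facing the objective, and view a buffer-only disc at the same settings. Wounded cells can fluoresce green or yellow on their own, so ignore the ring and the cut edge and judge the intact cells in the middle. If the discs are for a blot, freeze them immediately in liquid nitrogen.

You would only need to redo a patch if the tissue you meant to sample became limp, brown or papery. Flat, green tissue like yours is what you want.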